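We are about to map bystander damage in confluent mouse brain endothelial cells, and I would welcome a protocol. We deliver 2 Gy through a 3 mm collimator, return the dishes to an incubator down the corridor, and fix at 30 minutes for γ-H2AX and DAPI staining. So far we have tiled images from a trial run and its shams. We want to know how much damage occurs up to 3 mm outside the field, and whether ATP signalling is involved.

Your most important change is to drop the corridor trip. Mixing might seem to help a signal travel, but these cells appear to regenerate it through ATP, IP3 and calcium, so the diffusion distance √(2Dt) does not limit its reach. Movement probably dilutes the messengers above the monolayer and reduces distant damage. Carried shams cannot compensate, having no induced signal to lose.

1. **Hold the dishes still.** Add drugs before exposure, provide warmth inside the irradiator, and leave dishes and medium undisturbed until fixation. Treat shams identically.
2. **Test any unavoidable transport.** Run moved and stationary dishes with separate shams and the same fixation time. Until then, describe your trial values as probable underestimates.
3. **Find the field.** Put radiosensitive film under each dish and draw the border at two thirds of maximum intensity. Confirm that a dose at the film's detection limit causes no response.
4. **Score by distance.** In each bin, calculate 100 × positive nuclei / total nuclei, then subtract the sham percentage. Expect modest scores, around one nucleus in ten or fewer. Validate the tiled scoring against foci counts at high magnification.
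5. **Quantify the handling bias.** Subtract moved excess from stationary excess over a preselected band, such as 1.5–3 mm. Normalise to the border to compare shapes, but keep absolute values too.
6. **Vary time and dose.** Cover several hours, because damage may peak at around three to five hours. Raising the dose may add little.
7. **Probe the relay.** Use hemichannel or purinergic blockers to test ATP's role. Drugs in the medium also reach irradiated cells, so isolate bystander signalling by locally electroporating impermeant calcium, IP3 or reactive oxygen inhibitors outside the field beforehand. Include vehicle controls.

The evidence for the movement effect is narrow, and dilution remains an inferred cause. There is no general correction factor, so rely on step 5. Check again before extending the conclusion to later times, sparse cultures, other cells or medium transfer.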